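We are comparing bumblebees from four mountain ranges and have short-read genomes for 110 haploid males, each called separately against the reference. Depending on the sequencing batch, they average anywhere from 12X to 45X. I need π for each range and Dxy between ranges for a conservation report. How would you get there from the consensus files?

Most people would start by keeping sites called in nearly every male. That preferentially deletes variable sites, and can hide the tendency of shallow genomes to resemble the reference.

Select bees instead. Plot each male's distance to the reference against his depth, checking that ancestry does not explain the trend, and keep males beyond where it flattens. Accept missing calls, dividing each pair's differences by all sites both have called. Average within ranges for π and across ranges for Dxy. Use shallower males only for diversity ratios against equally shallow males from one well-sampled range, over matching regions.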